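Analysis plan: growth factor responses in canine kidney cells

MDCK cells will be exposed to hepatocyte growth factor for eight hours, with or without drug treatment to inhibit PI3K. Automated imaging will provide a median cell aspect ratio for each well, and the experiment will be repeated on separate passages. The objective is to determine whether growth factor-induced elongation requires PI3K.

The conclusion will rest on two chemically unrelated inhibitors, both included from the first passage. A single compound could make the answer depend on drug choice, as it does in mouse IDG-SW3 cells, whose elongation under parathyroid hormone is blocked by LY294002 but not by wortmannin.

Off-targets at working concentrations will be tabulated beforehand and examined for overlap. LY294002 will be titrated to 25 µM and wortmannin, with replenishment, to 1 µM. For each dose and for vehicle, the response will be the stimulated aspect ratio minus the corresponding unstimulated value, with passage as the unit of replication.

A dose will enter the primary analysis only if parallel lysates show phospho-Akt suppressed both shortly after stimulation and at eight hours. If either drug has no qualifying dose, its dosing will be revised and the experiment repeated.

Among qualifying doses, a block by only one compound will prompt an off-target investigation, and a block by neither will be reported as evidence against a requirement. PI3K will be reported as required only if both compounds block elongation.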